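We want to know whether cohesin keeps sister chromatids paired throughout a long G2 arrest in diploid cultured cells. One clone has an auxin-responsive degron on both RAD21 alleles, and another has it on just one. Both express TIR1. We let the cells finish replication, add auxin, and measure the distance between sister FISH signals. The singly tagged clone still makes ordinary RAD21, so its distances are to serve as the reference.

The right reference follows from how each distance arises. During replication, the singly tagged clone builds its attachments from both kinds of RAD21. Call the tagged fraction f. Suppose an attachment needs all of its n complexes, drawn at random. After complete degradation, its chance of surviving is (1 − f)^n. With f = 0.5 and n = 2, only a quarter survive.

A null heterozygote has f = 0. Everything it builds stays intact, so its health cannot tell you what happens when installed subunits are destroyed. This model is unproven, but it shows how the two heterozygotes can differ.

Now let B be the undisturbed distance, E the increase after full removal, and hE the increase in treated heterozygotes. The proposed comparison gives:

(B + E) − (B + hE) = (1 − h)E

For cohesin, allow for an h of around one half, which would conceal half the effect. Recovering E requires a reference in which no RAD21 is destroyed, and that dictates the design.

1. Measure B + E in auxin-treated, doubly tagged cells with TIR1.
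2. Measure B in treated cells with the same alleles but no TIR1.
3. Analyze singly tagged cells as a partial-loss group, with their own TIR1-free reference.
4. Test toxicity with TIR1 and auxin in untagged cells, and dosage in untreated null/+ cells. Both should match B.
5. Confirm normal pairing before adding auxin.
6. Compare each group with its reference by a Mann-Whitney test, using one value per cell, and repeat in independent cultures.
7. Repeat using TEV cleavage at two separate positions. A heterozygous defect shared by cleavage and degradation is unlikely to come from poisonous fragments.

The estimate of one half rests on transgenic Rad21 in fly oocytes, and findings elsewhere are mixed. Measure h in your cells by dividing the heterozygous increase by the full increase.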